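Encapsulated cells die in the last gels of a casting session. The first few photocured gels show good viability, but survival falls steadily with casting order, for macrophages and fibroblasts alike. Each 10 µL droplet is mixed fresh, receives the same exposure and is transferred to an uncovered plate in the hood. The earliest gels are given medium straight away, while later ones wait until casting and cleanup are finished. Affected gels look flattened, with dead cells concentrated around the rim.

The gels are almost certainly drying out while they wait for medium. A 10 µL droplet loses water within minutes in hood airflow, concentrating salts enough to kill cells. Evaporation is fastest at the edge, which explains the dead rim, and the lost volume explains the flattening.

Add warm medium to each gel as soon as it is cured, ideally within a minute, and leave cleanup until everything is submerged. The easiest way is to prefill the wells and transfer each gel straight in, replacing the lid each time. If the gels must wait, cast in batches of three or four, keep them covered, and fill spare wells with sterile PBS for humidity. Keep the precursor tubes capped too, and avoid leaving bare gels on a warming plate, which speeds evaporation.

To confirm it, cast six gels at the start of a session. Submerge two immediately, leave two uncovered for your usual longest delay, and hold two for that time in a closed dish with wet sterile gauze. Stain for viability a few hours later. Only the uncovered pair should flatten and develop dead rims.

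If the humidified pair also suffers, the time without medium matters too, so stick to immediate immersion. Should late gels still do worse after that, the cell stock is probably deteriorating while it sits, and harvesting smaller batches should help.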